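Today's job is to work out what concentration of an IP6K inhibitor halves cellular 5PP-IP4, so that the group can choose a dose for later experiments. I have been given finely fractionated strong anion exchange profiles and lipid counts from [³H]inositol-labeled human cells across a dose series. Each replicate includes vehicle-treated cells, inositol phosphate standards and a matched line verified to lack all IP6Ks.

Halving the raw peak would overstate the dose, because even complete IP6K loss can leave an unidentified co-eluting remnant. Still, most of the resting peak may be IP6K-dependent.

I will integrate it apart from the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, which rises without IP6Ks and could mask inhibition. After lipid normalization, I will divide treated and knockout values by vehicle to get T and R, then find where (T − R)/(1 − R) equals 0.5. This assumes a constant contaminant. The pattern is known from only one line, so R must come from our runs.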